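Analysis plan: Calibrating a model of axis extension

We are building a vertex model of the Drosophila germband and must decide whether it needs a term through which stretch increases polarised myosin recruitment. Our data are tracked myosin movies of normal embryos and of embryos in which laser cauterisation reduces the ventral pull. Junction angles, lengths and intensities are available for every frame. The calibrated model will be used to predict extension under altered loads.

Polarity measured along a body axis depends on both the strength of enrichment and the direction of the enriched junctions. Because a pull rotates junctions, fitting feedback to such a score could count rotation as recruitment and distort our predictions.

We will therefore use two calibration targets. After synchronising movies to extension onset, we will fit I(θ) = m + a·cos2θ + b·sin2θ per cell and frame, taking θ from the anteroposterior axis. Recruitment parameters will be fitted to A = √(a² + b²), computed before any averaging, and to dA/dt. Tissue mechanics will be assessed against the deviation from dorsoventral, |½·atan2(−b, −a)|. Within-cell intensity shuffles will establish each condition's noise floor.

We will include feedback if the pull increases amplitude or its growth rate. If only alignment changes, the baseline model will omit feedback, and sensitivity runs will use the largest effect allowed by embryo-level confidence intervals. Since the literature is divided, we will also test whether stretching junctions gain density faster than their stage-matched, unstretched counterparts.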